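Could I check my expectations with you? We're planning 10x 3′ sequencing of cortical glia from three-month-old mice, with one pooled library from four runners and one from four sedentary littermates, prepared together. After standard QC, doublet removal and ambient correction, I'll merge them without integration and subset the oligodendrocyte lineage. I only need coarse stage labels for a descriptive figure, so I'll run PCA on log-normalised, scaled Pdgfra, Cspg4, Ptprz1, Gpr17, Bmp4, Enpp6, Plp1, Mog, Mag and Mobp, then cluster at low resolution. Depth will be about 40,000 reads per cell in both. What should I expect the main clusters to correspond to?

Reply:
What the clusters can represent depends mostly on what the PCA is allowed to see, and your ten genes form three correlated groups. Pdgfra, Cspg4 and Ptprz1 mark precursors, Gpr17, Bmp4 and Enpp6 peak during commitment and early differentiation, and the four myelin genes rise thereafter. The first component should therefore oppose precursors to myelinating cells, with another picking out the transition.

Merging without integration could let the libraries separate, especially as library and exercise are the same variable here. However, they are prepared together at matched depth, and the stress, sex and activity genes that often divide samples are absent from your panel. Running might shift stage proportions or nudge myelin expression, but those changes should be small beside the difference between a precursor and an oligodendrocyte.

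Myelin debris could put Plp1 and Mobp into precursor droplets, while doublets could imitate intermediates. You are already addressing both, and a mixture of the two end states would not reproduce the high Gpr17 and Bmp4 of committed cells. Dropout deserves slightly more thought, because scaling gives noisy genes equal weight. Still, each stage has several markers, so at your depth a missing Cspg4 count should rarely change a cell's identity. Graph clustering may cut the mature population along Enpp6 detection or myelin transcript abundance, but those pieces would plainly take the same coarse label.

The remaining uncertainty is how many transitional cells you capture. Cortex still makes oligodendrocytes at three months, but cells pass through differentiation quickly and many die, so this group may be too small to stand alone at low resolution.

I am confident that the main clusters will correspond to maturation stage, with runners and sedentary mice contributing to each. Expect an OPC population, a mature oligodendrocyte population and, somewhat less certainly, a small cluster of committed or newly formed cells between them. For a descriptive figure, I would run the analysis as you have planned.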